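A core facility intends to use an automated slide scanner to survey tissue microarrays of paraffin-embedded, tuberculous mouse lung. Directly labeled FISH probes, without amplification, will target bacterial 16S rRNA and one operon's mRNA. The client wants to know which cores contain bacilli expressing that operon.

**What could a hurried scan get wrong?**

It could call occupied cores empty. In paraffin mouse-lung HCR-FISH, heating alone misses bacilli that envelope pretreatment reveals.

**Where should preparation start?**

Borrow the sequence that permits operon detection by HCR: glycosidases, SDS, proteases, acid, two mycolate esterases and lysozyme, with RNase inhibitor, before retrieval.

**Will it transfer?**

That is unproven for unamplified probes, and laboratories' findings vary. Pilot your routine digestion with rRNA, known expressed mRNA and negative-control probes. If mRNA alone is lacking, switch, confirming improvement on the next section.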